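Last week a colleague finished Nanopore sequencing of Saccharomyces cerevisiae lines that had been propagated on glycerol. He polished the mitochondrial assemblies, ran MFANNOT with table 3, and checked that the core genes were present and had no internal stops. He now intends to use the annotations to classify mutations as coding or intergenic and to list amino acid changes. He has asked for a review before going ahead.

The annotation should be redone before any mutations are classified. With table 3, MFANNOT can begin a gene at an in-frame AUA in the AT-rich upstream region, even though initiation at AUA is not established for these genes. A mutation in that stretch would be wrongly scored as coding. Neither of his checks can detect this, because the gene is still present and its frame is still open.

He should annotate the ancestor and every line with `-g 4`, which leaves the stop codons unchanged, and classify mutations against those boundaries. He should then join the exons and use table 3 for translation, for calling amino acid changes and in the exported records. The proteins that MFANNOT writes under table 4 must be thrown away, as their residues at CUN and AUA are wrong for this yeast.

Finally, he should verify AUG starts, N-termini and intron boundaries against the curated reference. His first run remains useful for showing which starts moved and which mutations would have been misclassified.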